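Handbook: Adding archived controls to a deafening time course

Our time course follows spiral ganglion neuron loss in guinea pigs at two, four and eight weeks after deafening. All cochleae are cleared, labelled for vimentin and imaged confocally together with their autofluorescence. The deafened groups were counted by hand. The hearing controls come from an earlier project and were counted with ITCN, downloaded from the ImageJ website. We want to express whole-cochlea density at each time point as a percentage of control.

Put the controls on the manual scale before calculating percentages.

1. Look for a threshold field in the plug-in used for the controls. ITCN has two versions, and the ImageJ website's reportedly lacks this field and runs at 0.0. It finds roughly 1.6 times as many neurons as a person, so even an intact hand-counted ganglion would appear to have lost over a third.
2. Recount the controls with the UC Santa Barbara version at threshold 0.1, because this comes close to manual counting.
3. If recounting is impossible, multiply control densities obtained at 0.0 by 0.63. Leave hand counts and counts made at 0.1 alone, since they do not carry this excess.
4. Where images survive, count identical areas from every turn blind by hand, and divide the manual total by the automated total. Prefer this factor, because 0.63 is a rough average with limited support and is unreliable for single sections.
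5. Record the download source, threshold and correction, so that later time points can be placed on the same scale.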